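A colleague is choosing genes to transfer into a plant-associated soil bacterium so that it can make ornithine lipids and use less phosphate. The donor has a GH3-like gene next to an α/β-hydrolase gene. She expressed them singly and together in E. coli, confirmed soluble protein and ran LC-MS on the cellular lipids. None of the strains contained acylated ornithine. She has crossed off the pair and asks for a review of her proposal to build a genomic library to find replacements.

The library should wait, because the pair has not yet been ruled out. GH3-like enzymes act on free fatty acid and can be fully functional without leaving detectable product in living E. coli. If that first step did not run, the hydrolase had nothing to work on, so its negative result says little either.

She should retest the GH3-like protein in lysate, offering palmitate and the donor lipid's 3-hydroxy acid separately. Palmitate matters because the hydroxy acid may give only a trace even with the correct enzyme.

1. She should adjust extracts of the expression and empty-vector strains to about 1.5 mg/mL protein.
2. Each acid (10 µL at 200 mM) is dried with 100 µL of 0.1% Triton X-100, then sonicated in Tris for 20 minutes.
3. The suspension is combined with 100 µL extract in a final 200 µL containing 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine. A sensible but unvalidated ornithine concentration is 1 mM.
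4. Incubation lasts 30–60 minutes at 30°C and ends with 500 µL methanol and 250 µL chloroform, followed by Bligh–Dyer extraction.
5. Several organic phases are pooled and examined for N-palmitoyl ornithine at [M−H]⁻ 369.312 or [M+H]⁺ 371.327. The peak must be absent with empty vector and much smaller when ATP, magnesium or acid is left out.

The choice of genes then depends on mixing both enzyme lysates with the hydroxy acid, whose hydroxyl accepts the second chain. If mature diacylated lipid becomes the main product, both genes belong in the construct. A reaction without the hydrolase is needed for comparison, as the host apparently performs some second acylation.

Experience with this assay is limited to one enzyme, so she should try other chain lengths before giving up and seek confirmation by deletion in the donor. Production in the intended recipient will need its own test.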